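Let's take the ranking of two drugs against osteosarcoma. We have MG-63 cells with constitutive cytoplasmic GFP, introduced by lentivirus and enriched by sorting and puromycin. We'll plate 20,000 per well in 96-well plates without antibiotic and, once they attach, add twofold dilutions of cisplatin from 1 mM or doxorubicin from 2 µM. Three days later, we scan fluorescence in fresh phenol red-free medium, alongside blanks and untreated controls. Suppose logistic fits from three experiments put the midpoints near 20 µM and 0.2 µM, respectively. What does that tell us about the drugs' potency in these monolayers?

If this ranking proved wrong despite good blanks and untreated wells, the unseen step would be the link between GFP and living cells under treatment. GFP is stable, so dying cells could still glow, and arrested cells can enlarge or change their expression. However, cytoplasmic GFP leaks out when membranes fail, three days allows considerable death and detachment, and your medium change removes both floating cells and released protein. Brighter survivors might shift a midpoint by roughly twofold, whereas erasing your result would take a hundredfold bias between the drugs.

The other candidate is crowding, since 20,000 MG-63 cells per well will probably reach confluence during the assay. That can mask growth inhibition and raise the midpoints, but both drugs face the same conditions, and any difference in its effect should be far smaller than your gap.

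You can conclude that doxorubicin is about 100 times more potent than cisplatin on a molar basis in these monolayers, with half-maximal effects near 0.2 and 20 µM after three days. Those values describe the reduction in attached viable cell mass, combining killing with growth inhibition, and do not by themselves rank the drugs' clinical benefit.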